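Wheat lacking the zinc transporter MTP1 stands in ordinary compost with empty ears. The compost alone holds enough zinc to poison its flowers, so plants with and without a supplement are equally barren.

Tumour cells can likewise ignore added exosomes, small vesicles that support migration, possibly because they already release plenty themselves. In both cases, the control may have received the treatment by another route.

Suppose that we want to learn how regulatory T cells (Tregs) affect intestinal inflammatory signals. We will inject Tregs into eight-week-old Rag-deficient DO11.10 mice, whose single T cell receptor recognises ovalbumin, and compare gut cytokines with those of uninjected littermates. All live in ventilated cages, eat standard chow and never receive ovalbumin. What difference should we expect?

This design also equates adding nothing with having nothing. Any existing supply narrows the contrast. Chow and microbes correspond to the compost, probably providing cross-reactive antigens that induce resident Tregs. The difference could therefore be small, and Tregs wrongly judged unimportant.

Without ever meeting ovalbumin, these mice can exceed wild type in the percentage of gut CD4+ cells expressing the Treg marker Foxp3, despite having essentially no thymic and few splenic Tregs. The residents even resemble thymic Tregs by Helios, Neuropilin-1 and DNA demethylation. Laboratories' results are mixed, so before injecting, measure percentages and absolute counts in each tissue of untreated mice. Compare chow with a purified casein diet begun before weaning, expecting it to reduce any background without removing it.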